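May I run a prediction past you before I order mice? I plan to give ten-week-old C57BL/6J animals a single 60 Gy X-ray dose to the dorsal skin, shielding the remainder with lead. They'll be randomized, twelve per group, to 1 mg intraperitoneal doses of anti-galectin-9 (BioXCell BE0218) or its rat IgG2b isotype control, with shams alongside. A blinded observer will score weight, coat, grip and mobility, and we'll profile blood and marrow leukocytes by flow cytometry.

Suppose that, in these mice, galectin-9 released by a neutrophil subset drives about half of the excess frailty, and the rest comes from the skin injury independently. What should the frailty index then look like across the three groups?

Your supposition divides the excess frailty into a part the antibody can reach and a part it can't, so the question is whether treatment removes the first cleanly. One concern is that galectin-9 also occurs in lymphocytes and endothelium, and rat IgG2b can recruit mouse effector mechanisms. An isotype control wouldn't reproduce damage directed at those cells. However, much of their galectin-9 is intracellular, the extracellular protein is secreted or bound to glycans, and this antibody is used as a blocker. Cell loss would have to be substantial to shift weight, coat, grip and mobility as much as half the radiation effect, and I see little reason to expect that. Absolute counts in your blood and marrow panels would reveal major leukocyte depletion.

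The other concern is incomplete blockade. A 1 mg dose is roughly 40 to 50 mg/kg, which should be a large excess over circulating galectin-9. Anti-rat antibodies could shorten exposure during prolonged dosing, but that would tend to trim the late benefit without reordering the groups, provided your doses cover the period when frailty develops.

I'd expect shams to stay lowest, irradiated isotype mice to score highest, and irradiated anti-galectin-9 mice to fall about halfway between, or a little nearer the isotype group if blockade is incomplete. Purely as an illustration, if shams score 0.05 and isotype mice 0.25, treated mice should score about 0.15. It is the excess over sham that halves. The groups should separate over the weeks in which the skin injury and its systemic effects develop, and treated mice should remain frailer than shams because the independent contribution of the wound persists.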